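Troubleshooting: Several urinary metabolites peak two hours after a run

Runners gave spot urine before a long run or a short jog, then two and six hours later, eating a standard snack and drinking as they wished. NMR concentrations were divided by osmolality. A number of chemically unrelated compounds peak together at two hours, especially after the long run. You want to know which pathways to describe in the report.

Reporting these peaks now could credit running with changes caused by drinking. Noise, imputed constants and compounds that fail to dilute all gain a false fold change of baseline osmolality divided by later osmolality. Going from 900 to 180 mOsm/kg manufactures a fivefold peak. Creatinine or probabilistic quotient normalization can reproduce the same error.

To diagnose it, overlay each profile on 1/osmolality. A match is a warning. Then return to the undivided data for the whole panel.

- Open the most watery samples' spectra and verify the peaks. Tally unquantifiable values for each run and time. Where they are common, abandon that metabolite or the affected comparison. Where they are rare, keep them flagged. Replace imputed constants with censored entries.
- Draw log-log plots of concentration against osmolality, both pooled and per run and time, as a true rise can mask dilution. Look for a slope around one. A tight, horizontal band argues against division. The boundary is unvalidated, so allow for slope error and assay precision.

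Rebuild log(concentration/osmolality) using only compounds that pass both checks. Document the flat ones and view them undivided. Spot samples cannot confirm the surviving peaks as excreted amounts.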